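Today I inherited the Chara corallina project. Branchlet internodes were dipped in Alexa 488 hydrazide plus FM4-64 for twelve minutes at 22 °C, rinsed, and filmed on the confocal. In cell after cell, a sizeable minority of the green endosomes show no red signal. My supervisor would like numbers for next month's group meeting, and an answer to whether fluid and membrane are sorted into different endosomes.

The dyes entered the dish together, but did they reach the plasma membrane together? The wall may slow each differently, and vesicles made while only one is plentiful would look sorted. That would happen in every cell, so consistency doesn't reassure me.

The essential change is to load both dyes together on ice, letting them diffuse in while endocytosis is stopped. Neither can wait until warming. Here is my schedule.

1. At least a day beforehand, I'll clear a chloroplast-free window, about 200 by 150 µm, with three minutes of intense blue light.
2. I'll chill the cells in artificial fresh water for ten minutes.
3. I'll give them 45 minutes on ice in 2 mM Alexa 488 hydrazide with 10 µM FM4-64. Much less Alexa is hard to see, and much more makes the wall too bright.
4. I'll wash in ice-cold dye-free medium, initially for ten minutes, and image one cell immediately. Wall fluorescence is acceptable, but there should be no cytoplasmic puncta.
5. I'll chase for about 40 minutes at room temperature, giving warm-pulsed cells the same chase.
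6. I'll image the streaming endoplasm through the window, fast enough to keep particles aligned between channels.
7. For each cell, I'll divide double-labelled puncta by all Alexa-positive puncta. Pearson's coefficient gets its own column, since it can be modest even with nearly complete co-occurrence.

If loading is responsible, I expect overlap to rise from somewhat over half to above nine in ten, and I'll report a probable staining or detection effect. If the mismatch persists, I'll lengthen cold loading to a plateau and check detection limits before suggesting sorting. A briefer pulse won't help, because Alexa needs about ten minutes plus washing and I would still miss the first vesicles.

I should word the conclusion cautiously. The evidence for this approach is thin, and my treatments differ in duration as well as temperature. They cannot prove wall retention or rule out a little sorting.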